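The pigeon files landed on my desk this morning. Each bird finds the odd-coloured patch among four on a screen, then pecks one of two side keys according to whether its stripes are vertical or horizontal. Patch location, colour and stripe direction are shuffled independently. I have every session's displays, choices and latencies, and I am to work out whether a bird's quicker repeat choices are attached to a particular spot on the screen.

Test for transfer across about eight previous trials, and fit a distance gradient alongside both extremes. I need that depth because the latest choice may help only at its own spot while older choices help elsewhere. The human evidence for this is slim, and pigeons may differ.

Before exclusions, I'll code each lag's key match, R_k, as +0.5 or −0.5 for a mismatch. One mixed regression, with effects varying by bird, will include every lag's key match, what then occupied the current target's spot, their interaction and colour match. I'll test the different-spot benefit at lag one, averaged over lags two to four, and the gap between them. Both benefits must exclude a worthwhile saving before I call the effect strictly local.

Then I'll swap the key terms for Σ R_k × λ^(k−1) × g(d_k), with λ as retention and d_k as target separation. Fitting each bird by maximum likelihood, I'll compare AIC for constant g, same-spot-only g and exp(−d/σ), then check held-out sessions and predicted lag curves.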